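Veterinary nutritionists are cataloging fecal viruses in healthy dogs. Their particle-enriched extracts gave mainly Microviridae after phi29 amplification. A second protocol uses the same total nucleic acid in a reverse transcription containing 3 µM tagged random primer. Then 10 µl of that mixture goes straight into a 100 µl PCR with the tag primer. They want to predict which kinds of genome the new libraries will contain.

A fragment amplifies exponentially only when both ends carry the tag, so work out how each end could acquire it.

The first tag requires an accessible strand and an enzyme that copies it. Microviridae DNA is already single-stranded, and reverse transcriptase accepts DNA as well as RNA. Undenatured double-stranded genomes remain largely inaccessible.

The second tag appears to require a dedicated second-strand reaction. However, without cleanup, the PCR inherits tagged primer at up to C × V(transferred) / V(PCR), here 3 × 10 / 100 = 0.3 µM. That could let the PCR polymerase make the return strand.

Both requirements can thus be met, and the working prediction is that Microviridae will remain about as dominant, alongside some RNA viruses. Because this route may itself select single strands, repeating the phi29 result would leave true abundance unresolved.

The mechanism has not been demonstrated, results from human stool are mixed, and dogs may differ. Test several extracts both ways, including known single- and double-stranded DNA controls, and compare recovery within each dog.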